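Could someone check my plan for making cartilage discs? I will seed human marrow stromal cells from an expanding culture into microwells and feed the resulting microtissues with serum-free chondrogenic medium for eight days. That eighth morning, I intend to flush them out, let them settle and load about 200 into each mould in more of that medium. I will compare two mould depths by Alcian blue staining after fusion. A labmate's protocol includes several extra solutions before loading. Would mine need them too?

No, your plan is fine. Extra solutions are needed when the microtissues have been frozen, so check whether your labmate starts from cryovials.

Thawed cartilage microtissues lose their surface cells when placed immediately in serum-free medium. Most of the tissue survives and it still fuses, but the joints remain low in glycosaminoglycan, probably because dead cells get sandwiched there. People working from vials should wash each 1 mL in 10 mL of warm, DMSO-free 90% serum, soak for five minutes each in 50% and 10% serum, and only then go serum-free.

Yours will be in continuous culture until the morning you load them. Carried-over DMSO and membrane rupture from a steep protein drop are both candidates for the thawing injury, and your transfer allows for neither. There is no cryoprotectant to remove, and the medium is the same on both sides. You can expect very few dead cells.

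Here is how to proceed:

1. Warm your serum-free chondrogenic medium to 37 °C.
2. Flush the microtissues out gently and collect them with a wide-bore tip.
3. Let them settle, remove the spent medium and resuspend them in the warm medium.
4. Load about 200 per mould, drawing on the same pool for both depths.
5. Culture for fourteen days at 2% oxygen, feeding as usual. This setting does matter for you, because 20% oxygen produces pale joints even without any freezing.
6. Fix and section the discs, stain both groups together with Alcian blue, and compare the joints as well as the overall colour.

If you want a record of starting condition, take confocal live/dead images of a few spare microtissues alongside some killed with ethanol. Leave out the extra solutions and load your moulds directly.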